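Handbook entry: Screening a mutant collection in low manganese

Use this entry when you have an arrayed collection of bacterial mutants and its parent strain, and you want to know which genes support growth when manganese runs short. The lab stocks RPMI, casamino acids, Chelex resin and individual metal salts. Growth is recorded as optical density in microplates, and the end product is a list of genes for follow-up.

The usual approach strips out metals and restores all but manganese. However, just 1 µM iron can rescue a mutant that copes poorly with manganese scarcity, erasing the hit.

1. Chelex-treat RPMI containing 1% casamino acids, then add only 1 mM MgCl₂ and 100 µM CaCl₂. Leaving out manganese, iron and zinc keeps defects visible.
2. Preculture overnight in this base and dilute 1:100, which limits metal carryover.
3. Compare the base alone, 1 µM of each metal separately, and all three together. Separate additions reveal which metals rescue.
4. Pilot with a known sensitive mutant if possible, because wild type alone cannot reveal masking.
5. Divide mutant by wild-type blank-corrected density before the plateau, so slow strains have not caught up. Keep ratios below one that manganese moves toward one, even if iron does too.
6. Check whether deleting the manganese importers worsens the defect, relative to the importer-deficient parent. The base lacks several metals, so specificity needs independent support.

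Evidence for iron masking is narrow. Your iron wells will show whether it applies.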